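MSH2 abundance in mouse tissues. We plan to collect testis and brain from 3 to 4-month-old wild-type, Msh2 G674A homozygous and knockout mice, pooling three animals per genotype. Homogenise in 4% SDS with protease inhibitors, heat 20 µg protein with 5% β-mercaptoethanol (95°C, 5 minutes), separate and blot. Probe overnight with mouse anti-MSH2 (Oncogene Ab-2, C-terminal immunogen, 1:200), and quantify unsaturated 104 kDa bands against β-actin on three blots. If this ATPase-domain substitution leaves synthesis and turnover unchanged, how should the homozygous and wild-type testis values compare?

If synthesis and turnover are unchanged, each cell should hold the same amount of MSH2, so I need to ask whether anything would make equal amounts look unequal.

My first thought is the antibody, because residue 674 lies in the C-terminal part of this roughly 935-residue protein. Could the substitution weaken binding? It would have to fall within, or directly affect, the small epitope recognised. A C-terminal immunogen doesn't make that likely, and glycine to alanine adds only a methyl group. Any change in ATP-dependent conformation or chromatin binding should be erased by SDS, reduction and heating, so I expect comparable extraction and detection.

I also wonder about using a mouse antibody on mouse tissue, since the secondary will see endogenous immunoglobulin. After reduction, though, IgG chains run near 50 and 25 kDa, well away from 104 kDa, and the heavy chain can be resolved from actin at 42 kDa. The knockout lane will show any background at the MSH2 position.

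Finally, testis MSH2 is concentrated in germ cells, so substantial germ-cell loss would lower its ratio to actin without changing turnover. But even Msh2-null males are fertile, so I have no good reason to expect a large shift in cell composition in these young point mutants.

I expect the homozygous and wild-type testis values to be about equal, giving a normalised ratio near one within blot variation, with no specific band in the knockout. The mutant protein can be defective in repair while remaining normally abundant.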